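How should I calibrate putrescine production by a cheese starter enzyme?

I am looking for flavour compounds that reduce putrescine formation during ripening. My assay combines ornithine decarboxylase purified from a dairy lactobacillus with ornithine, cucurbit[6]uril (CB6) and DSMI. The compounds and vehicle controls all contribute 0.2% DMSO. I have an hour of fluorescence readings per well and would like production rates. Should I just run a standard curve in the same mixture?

Your readings arise because DSMI glows inside CB6 and dims when another guest displaces it. Putrescine does that, but so does DMSO, which halves the signal near 0.056%. At 0.2%, expect only about a fifth to remain before any reaction occurs. Matched standards would share that shrunken window without restoring it.

Repeat with no more than about 0.005% DMSO at detection. Use aqueous stocks where possible. Otherwise, incubate without reporter, dilute timed aliquots at least 40-fold (0.2/0.005) into CB6/DSMI and read promptly.

The limit has not been widely tested, so check it in your buffer. Titrate DMSO against the complex and free dye, and see where the drop caused by saturating putrescine begins to shrink.

Now make your standard curve, matching the final ornithine and solvent, and confirm that diluted product is measurable. Enzyme-free vehicle wells should resemble solvent-free wells before and after a putrescine spike. Test each flavour compound without enzyme as well, since it might bind CB6. Multiply measured concentrations by the dilution factor and fit their early slope against time.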